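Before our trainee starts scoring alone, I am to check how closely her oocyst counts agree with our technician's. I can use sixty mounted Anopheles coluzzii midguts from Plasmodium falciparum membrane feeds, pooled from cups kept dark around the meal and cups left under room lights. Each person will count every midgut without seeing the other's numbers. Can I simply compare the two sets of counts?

Both people score the same midguts, so each specimen's lighting history is identical for the two. Dark enclosure before, during and after feeding does raise infection frequency and oocyst numbers in this system, even with matched feeding times and no detectable difference in meal size. That would confound a treatment comparison between covered and uncovered cups, which is why such groups must be housed alike throughout. Here each midgut is compared with itself. I will keep all sixty, plot each pair's difference against its mean, and report the average difference and its spread.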